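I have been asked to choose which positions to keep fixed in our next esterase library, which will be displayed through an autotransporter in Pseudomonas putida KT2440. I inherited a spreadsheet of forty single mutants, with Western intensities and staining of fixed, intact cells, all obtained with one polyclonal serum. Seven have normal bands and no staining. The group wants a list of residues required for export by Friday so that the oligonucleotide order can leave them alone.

My list depends on whether those seven really stay inside. The blots detect denatured protein, but staining needs epitopes accessible on the folded, fixed passenger. A single change can apparently hide those while export and function continue. I could therefore freeze perfectly useful positions. The evidence is too narrow to predict how many, so I will relabel all seven "not detected by this antibody" and test each in the same strain.

First I will shave intact, unfixed cells, starting with 20 µg/mL proteinase K and 10^9 cells/mL at 37°C. I need a time that removes wild-type passenger and spares a protease-sensitive periplasmic control. After stopping digestion, I will blot beside untreated cells with our existing serum. This gets priority because it bypasses the folded epitopes and needs no cloning.

Next I will put triple FLAG near the passenger's C terminus, away from the substitutions, in wild type and mutants. Once I have confirmed unchanged expression, I will co-stain for tag and passenger, with untagged and export-defective controls. Tag signal alone means surface protein with hidden epitopes.

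If our passenger is normally shed, I will also blot filtered, precipitated supernatant for correctly cleaved product and check for lysis. If it normally stays attached, an empty lane means nothing.

Exposure in one test, preferably two, takes a position off my list. A position stays only if its mutant is expressed, resists shaving, lacks tag staining and release, and is digested after permeabilization. That last check excludes a protease-resistant fold. Conflicts will be marked unresolved.

For exported but dark mutants, I can later compare limited proteolysis time courses with wild type on tag blots, where different fragments would support a changed fold. Any shed passenger can go on native gels with and without 10 mM DTT, since SDS gels can miss small disulfide loops. Differences persisting after release would argue against lipopolysaccharide masking.

The order should wait for the export calls.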